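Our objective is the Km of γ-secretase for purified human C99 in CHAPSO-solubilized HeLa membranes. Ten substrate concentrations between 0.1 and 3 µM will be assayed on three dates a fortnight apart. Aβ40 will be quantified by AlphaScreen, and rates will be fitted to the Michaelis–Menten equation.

Simply thawing one batch for every date could give a wrong Km. In one assay of this type, frozen C99 reportedly reads erratically at low concentrations despite strong activity at saturation, particularly after a week's storage. Good synthetic standards cannot exclude this.

Any frozen substitute must first give agreeing triplicates at 0.1 µM, with inhibitor blanks. Three twofold dilutions, read in the linear range against C99-matched standards, must back-calculate to one concentration within replicate error. Our reported Km will come from C99 purified immediately before each of the three runs.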